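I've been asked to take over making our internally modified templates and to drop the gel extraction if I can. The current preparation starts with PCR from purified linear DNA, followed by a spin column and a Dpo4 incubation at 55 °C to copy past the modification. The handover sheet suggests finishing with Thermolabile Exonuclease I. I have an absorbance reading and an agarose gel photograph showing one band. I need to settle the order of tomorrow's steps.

Neither measurement tells me whether primers remain, and the first column may have let some through. I need denaturing PAGE with SYBR Gold for that.

Would leftovers matter, if I'm about to digest them anyway? Yes, because digestion means cooling to 37 °C with live Dpo4 and dNTPs. Primers could anneal over a few bases and be filled in before the nuclease reaches them. Once double-stranded, they would be protected and might follow my template through the last column. I can't count on a quick heat treatment to kill a Sulfolobus enzyme, either.

So unless I see no primer on that gel, I'll column-purify straight from the 55 °C block. Then I'll restore magnesium with 1X ThermoPol and use 0.5 µl of nuclease per 100 µl for 4 minutes at 37 °C. Ice comes next, then 1 minute at 80 °C and a final column.

The evidence for this problem is only qualitative, so I'll save aliquots on both sides of the digestion for native and denaturing gels. A fresh band below the template would mean gel-purifying after all.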